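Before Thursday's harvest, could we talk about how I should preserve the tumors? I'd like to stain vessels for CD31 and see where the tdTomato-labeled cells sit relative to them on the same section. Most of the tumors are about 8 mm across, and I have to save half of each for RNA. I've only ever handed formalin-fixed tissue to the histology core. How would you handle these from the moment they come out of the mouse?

I'd fix lightly and cut frozen sections, which preserves native tdTomato. Paraffin processing largely destroys its fluorescence.

- Bisect each tumor immediately with a clean blade. Snap freeze the RNA half within a few minutes and store it at −80°C, or leave pieces under 5 mm in RNAlater overnight at 4°C.
- Put the other half, about 4 mm thick, in at least ten volumes of methanol-free 4% paraformaldehyde for 6 hours to overnight at 4°C. Keep the time consistent and protect it from light throughout.
- Wash in PBS, then move through 15% and 30% sucrose at 4°C until it sinks, usually overnight each.
- Embed cut face down in OCT, freeze on dry ice and store at −80°C.
- Cut 10 µm sections, or 30 to 50 µm for confocal views of vessels. Stain with goat anti-CD31 or rat MEC13.3, an Alexa Fluor 647 secondary and DAPI, skipping heat retrieval.

Don't freeze this half unfixed, because soluble tdTomato washes out of the sections. Test CD31 on spare sections first, since MEC13.3 dislikes long fixation, and include a tdTomato-negative tumor if you can to judge autofluorescence.

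Check before Thursday that the core cuts frozen blocks. If they only do paraffin, fix in formalin for 24 hours and use anti-RFP with a paraffin-validated CD31 antibody from a different host species.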